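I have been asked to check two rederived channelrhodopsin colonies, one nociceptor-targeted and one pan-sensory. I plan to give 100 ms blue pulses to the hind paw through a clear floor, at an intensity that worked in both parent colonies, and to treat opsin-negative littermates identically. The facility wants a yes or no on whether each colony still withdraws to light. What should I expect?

Reactions to warmth or glare could fool me, but the littermates will reveal those. I do notice that two different groups are getting a single, sudden stimulus, which can flatten differences between them. Lines like these can resemble each other under pulses and diverge in latency and consistency under a slow ramp. That may well be true of these colonies, but it would mislead me only if I ranked them or declared them equivalent. Each is being judged against its own controls.

If expression has survived, I expect prompt withdrawals in both colonies and few or none in the littermates. I will run the pulses as planned, count withdrawals per mouse, and report each colony's answer.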